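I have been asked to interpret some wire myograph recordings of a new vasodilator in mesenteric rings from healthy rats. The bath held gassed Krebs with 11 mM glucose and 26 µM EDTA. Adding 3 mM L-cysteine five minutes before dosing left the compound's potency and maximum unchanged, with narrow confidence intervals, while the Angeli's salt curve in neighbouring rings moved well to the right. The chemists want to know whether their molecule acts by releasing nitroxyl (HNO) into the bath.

First I check the buffer for a chelator, and EDTA is there. Had it been missing, overlapping curves would tell me nothing, since cysteine can then fail to inhibit even a known HNO donor in these arteries. Here the Angeli's salt shift also confirms that scavenging worked, so I can read the curves as usual. Either reduced potency or a lower maximum would count as inhibition, and the compound shows neither. I will report both estimates with their intervals and tell the chemists that the data argue against extracellular HNO.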